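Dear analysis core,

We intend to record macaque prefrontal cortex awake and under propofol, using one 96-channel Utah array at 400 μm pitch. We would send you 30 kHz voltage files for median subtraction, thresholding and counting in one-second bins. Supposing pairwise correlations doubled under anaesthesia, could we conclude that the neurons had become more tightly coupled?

Dear colleague,

That inference treats each channel's events as separate observations, although the channels have some input in common. Wherever a common fluctuation can trigger several counters, one blip enters several totals and makes them move together.

If propofol changes the background voltage, or reduces real firing so that shared false events make up more of each count, correlations could double with no tighter coupling.

Such joint crossings can be plentiful 400 μm apart, despite median subtraction and convincing spike shapes. We would therefore whiten across channels before thresholding. For each state, we would mark events beyond 3σ after a preliminary ZCA transform, estimate the covariance without them, rewhiten all the data and begin detection at −6σ. Excess coincidences within ±0.5 ms should mostly disappear. Call the increase neural only if they do, and if it persists at matched firing rates.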